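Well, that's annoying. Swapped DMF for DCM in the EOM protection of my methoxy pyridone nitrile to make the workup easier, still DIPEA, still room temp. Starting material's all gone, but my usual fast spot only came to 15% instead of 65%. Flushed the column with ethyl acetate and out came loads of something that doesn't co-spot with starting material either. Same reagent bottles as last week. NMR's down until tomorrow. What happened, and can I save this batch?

You've most likely made the N-EOM pyridone, which is more polar than your usual O-EOM ether. With EOM chloride, less polar solvents can favour nitrogen, so go back to DMF and wash it out with 5% aqueous lithium chloride. Skip silver carbonate, which can give only N-EOM here.

The batch is probably recoverable. Concentrate and weigh the polar material, then check it by HSQC tomorrow. The methylene between the heteroatoms should be around 71 to 78 ppm for N-EOM, against about 90 ppm for O-EOM.

If confirmed, deprotect and recycle it, especially if a benzylic lithiation follows, since the N-isomer may give the usual anion colour yet not add to a ketone. Try 20 mg in 1:1 TFA/DCM, watching for starting pyridone by TLC. N-EOM can be stubborn, so fall back on gently warmed HCl in dioxane, bearing in mind that forcing it risks your methoxy and nitrile. A brief treatment with dilute ammonia clears any lingering N-hydroxymethyl intermediate.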